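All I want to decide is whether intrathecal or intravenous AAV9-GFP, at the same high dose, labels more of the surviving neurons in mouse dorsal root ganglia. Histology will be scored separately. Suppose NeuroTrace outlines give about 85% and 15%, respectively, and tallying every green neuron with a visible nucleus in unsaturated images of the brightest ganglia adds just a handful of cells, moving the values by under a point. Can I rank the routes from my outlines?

Yes. After high-dose intrathecal AAV9-GFP, some intensely green mouse sensory neurons lack Nissl staining and get left out, which matters when including them would change a conclusion. Your fuller tally already covers those cells, and a shift of under a point cannot overturn a gap of about seventy.

Satellite nodules also replace some neurons after intrathecal dosing, but you are asking about survivors and scoring damage separately.

For each mouse, divide GFP-positive outlined neurons by all outlined neurons. Compare the groups on those Nissl-only values and rank intrathecal delivery first.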